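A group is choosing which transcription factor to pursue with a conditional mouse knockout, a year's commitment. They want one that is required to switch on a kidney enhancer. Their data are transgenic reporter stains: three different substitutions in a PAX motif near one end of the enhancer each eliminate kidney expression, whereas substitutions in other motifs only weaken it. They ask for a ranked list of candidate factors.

The ranking depends on what produced the blank kidneys. A substitution removes binding, but it also leaves an altered region attached, which might disable the remaining enhancer. Either effect gives a blank, and all three substitutions could share either one.

Removing the neighborhood eliminates both the input and the altered region. Therefore, before ranking, test two nested truncations past the motif beside the full-length enhancer. Lost expression supports putting a PAX factor first, although neighboring sites were removed too.

Retained expression leaves two explanations. If local disruption caused the silence, rearranging the region may relieve it. Invert 50–80 bp with and without a substitution, and repeat with different breakpoints. Activity in both versions supports disruption and weakens the case for PAX. How often this occurs is unknown.

Alternatively, PAX may offset an adjacent repressor, so that deleting both changes little. Before demoting it, especially if inversion fails to rescue, mutate neighboring sites alone and with the PAX substitution. Increased or restored expression suggests a repressor and keeps PAX a strong candidate.

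Finally, sequence dispensable beside a reporter may matter at long range, which only editing the native enhancer can test.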